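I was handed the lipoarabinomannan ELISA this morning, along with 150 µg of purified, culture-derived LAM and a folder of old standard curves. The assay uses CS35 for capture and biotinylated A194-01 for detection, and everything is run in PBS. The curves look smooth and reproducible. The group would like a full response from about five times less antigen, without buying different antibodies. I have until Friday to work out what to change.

These curves arise when one antibody holds a LAM molecule by an arabinan terminus and the other finds free termini on it. My signal therefore depends on accessible ends. Something like a third or more may bear succinate inside the epitope, which probably blocks binding. Mild base would remove those esters without cutting the sugar chain, and should bring saturation about eight- to tenfold lower. That is my first move.

I hesitate over losing the anchor's fatty acids, since aggregates ought to help avidity. But with an antibody doing the capturing, I expect no net cost. I just mustn't evaluate the product by coating it on plastic, where poor adsorption would look like damage. Mannosidase would leave the esters in place, so I'll skip it.

I'll split the stock and mix one part 1:1 with 0.5 N NaOH at 37 °C. Two hours is only a customary starting point, so I'll pull aliquots at 30, 60 and 120 minutes and adopt the earliest with the whole effect. Each gets equimolar acid and desalting. My control gets acid and base already combined, then the same handling. I'll match everything by recovered carbohydrate so column losses can't fool me.

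Plates get 10 µg/mL CS35, then 1% BSA. I'll run doubling dilutions in PBS from 12.5 ng/mL, with four extra low points for treated LAM, and more if I miss a plateau or baseline. Binding takes 90 minutes at room temperature, followed by 250 ng/mL biotinylated A194-01 and streptavidin-HRP.

I'll report native EC50 over treated EC50, and separately the concentration giving the blank mean plus three standard deviations. If nothing shifts, I'll recheck recovery and, if I can spare material, look for leftover succinate at 2.4–2.6 ppm by proton NMR. Even success won't exclude aggregate dispersal as a cause, or tell me anything about urine or serum.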